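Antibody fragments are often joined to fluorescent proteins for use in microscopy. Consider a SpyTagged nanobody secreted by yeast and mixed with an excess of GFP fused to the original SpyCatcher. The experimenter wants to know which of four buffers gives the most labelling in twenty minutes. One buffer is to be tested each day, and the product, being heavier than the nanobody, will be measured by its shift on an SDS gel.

Run each sample as soon as it has been denatured. Prepare the gel beforehand, add SDS buffer at twenty minutes, heat at 95 °C for five minutes, and load at once. Include the same unreacted nanobody reference on each day's gel, equally loaded. The labelled fraction is 1 − U/U0, where U and U0 are the unshifted nanobody intensities in the sample and reference.

Collecting the boiled samples for a single gel appears more rigorous, but boiling may not stop this reaction permanently. Conjugate can apparently keep accumulating in sample buffer, perhaps through refolding of SpyCatcher. Since the bond is irreversible, the error is always upward, and the buffer tested first could win merely because its sample waited longest. If one gel is preferred, arrange for all four reactions to end together.

The evidence for this effect is limited, and no correction factor exists. Before relying on storage, confirm that stored aliquots of an incomplete reaction match a freshly run one, and that partners denatured separately, then mixed and stored, yield negligible conjugate.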